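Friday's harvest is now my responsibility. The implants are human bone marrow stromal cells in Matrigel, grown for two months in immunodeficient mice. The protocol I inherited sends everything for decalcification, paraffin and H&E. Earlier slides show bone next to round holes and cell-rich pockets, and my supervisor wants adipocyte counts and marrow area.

I must save tissue for cryosections before everything goes into wax and loses its lipid. Those holes could be surviving Matrigel, and counting them blindly might invent fat. I will count only perilipin-bordered ones corroborated by Oil Red O on frozen sections, with matched adipose controls. Holes lacking both signals get logged as probable gel.

Cell-rich pockets could simply be inflammation, so I will measure them as marrow-like only where they share native marrow's sinusoids, megakaryocytes and range of immature blood cells.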